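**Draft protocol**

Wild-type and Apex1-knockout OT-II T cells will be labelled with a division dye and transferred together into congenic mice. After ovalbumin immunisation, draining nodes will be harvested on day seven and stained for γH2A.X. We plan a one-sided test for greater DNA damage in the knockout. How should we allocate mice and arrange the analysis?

**Comments**

The test assumes that the deletion spares whatever converts damage into fluorescence. When a manipulation reaches that conversion, readings can move independently of their supposed subject. Gut organoids from microbe-colonised animals, for example, can glow more with a dye meant to reveal weak pumping, possibly because they activate it faster.

Here the conversion requires breaks or stressed forks. Apex1 loss probably reduces both incision and cycling, so normally bright proliferating T cells can become dim while abasic sites and apoptosis mount. Additional mice would not rescue a test pointing the wrong way.

1. Predict wild-type above knockout, treating γH2A.X as replication and repair signalling.
2. Since other laboratories' results vary, check the direction in a pilot and use a two-sided test.
3. Calculate one knockout-to-wild-type ratio per host, and size the experiment from the pilot's scatter.
4. Reserve mice for day five, for apoptosis staining and an aldehyde-reactive probe assay of abasic sites in sorted cells. Base the damage claim on that assay.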